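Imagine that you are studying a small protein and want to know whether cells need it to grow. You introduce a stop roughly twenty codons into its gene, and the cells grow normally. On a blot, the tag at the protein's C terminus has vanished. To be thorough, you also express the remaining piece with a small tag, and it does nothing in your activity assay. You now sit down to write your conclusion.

First compare the exact mutant allele, untagged, with one that makes no peptide, running wild type and an empty control alongside. Twenty residues can apparently keep full activity yet lose it when tagged, and your blot cannot see the untagged piece. We don't know how common this is, so measure it. Divide null minus mutant by null minus wild type, using normalized signals. Around zero supports lost activity, while around one or higher means it remains. Then let the growth of the true null tell you whether cells need the protein.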